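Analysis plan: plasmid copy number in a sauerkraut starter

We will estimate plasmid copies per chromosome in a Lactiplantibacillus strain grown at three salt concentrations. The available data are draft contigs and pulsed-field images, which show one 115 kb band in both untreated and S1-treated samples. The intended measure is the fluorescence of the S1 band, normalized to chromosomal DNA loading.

The unchanged band position establishes only a minimum of one plasmid. A similarly sized circle, trapped in the untreated well, could co-migrate after S1 and inflate our estimate. Before quantifying, we will hybridize both lanes, including wells, with probes unique to each candidate replicon. If one probe marks both bands and another moves from well to band, we will quantify two plasmids separately. Because circles can also band untreated, topology will come from a single cut far from putative ends: one full-length product indicates a circle, and two shorter products indicate linearity.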